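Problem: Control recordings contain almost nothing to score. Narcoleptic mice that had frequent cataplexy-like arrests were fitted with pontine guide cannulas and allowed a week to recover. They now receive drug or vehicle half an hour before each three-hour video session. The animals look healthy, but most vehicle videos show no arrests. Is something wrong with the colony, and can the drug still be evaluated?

Counts like these can arise from the procedure itself. Pontine cannulation plus an infusion shortly before recording can remove about 95% of arrests, leaving fewer than one per three hours and half or more of sessions empty. Intraperitoneal saline leaves the rate near baseline. Stress is a plausible cause, but the evidence is limited and does not separate implant, handling and tissue damage.

Before blaming the colony, record a few mice before surgery, after recovery without infusion, and after vehicle. This shows where the loss occurs and gives you a rate to plan with.

If the drug should greatly increase arrests, continue, giving each mouse every treatment in random order, four or five days apart. Compare drug with vehicle and report the preoperative rate alongside, since a rise that stays below it may partly reflect reversal of procedural suppression.

If the drug should reduce arrests, there is hardly anything left to reduce, so raise the vehicle rate first. Longer recovery, habituation, remote infusion and palatable food are untested options worth piloting.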